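A rule worked out on one class of things tends to predict that class's behaviour wherever it is applied. Today's reading gave me an example. Copper strips sulfur from sediment extracts, and fine copper powder destroys some pesticides. Extend that warning to coarse, acid-activated, well-rinsed granules and you predict heavy losses, yet in solvent the pesticides survive well, probably because granules expose less surface. The warning had an unstated size built into it.

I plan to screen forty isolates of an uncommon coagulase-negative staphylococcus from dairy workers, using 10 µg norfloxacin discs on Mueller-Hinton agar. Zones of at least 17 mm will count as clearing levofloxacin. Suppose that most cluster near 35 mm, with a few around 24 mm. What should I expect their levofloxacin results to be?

My cutoff has a size built in too: how far a typical staphylococcus must fall before it looks suspicious. Like the granules, my species differs in a property that the rule depends on. But while the copper warning exaggerates trouble, this rule would conceal it, because an isolate starting high can lose much of its zone and still pass.

That happens in *Staphylococcus pettenkoferi*, where levofloxacin-resistant isolates can give 22–25 mm, probably because the usual zone is about 36 mm. There, an unusually small passing zone calls for a minimum inhibitory concentration (MIC).

For my species this is only a suspicion. I expect any hidden resistance to lie in the 24 mm group, so I'll leave those results pending and measure their levofloxacin MICs, alongside several from the main cluster. Anything above 1 mg/L, confirmed by a second method, overrides the disc.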